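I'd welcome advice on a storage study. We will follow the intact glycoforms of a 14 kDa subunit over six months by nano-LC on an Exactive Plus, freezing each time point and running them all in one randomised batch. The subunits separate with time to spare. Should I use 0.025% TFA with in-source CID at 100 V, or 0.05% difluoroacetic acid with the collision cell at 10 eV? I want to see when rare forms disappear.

Instrument drift is the usual fear over six months, but your single randomised batch takes care of it.

I would look harder at the first option's reliance on less of a sticky additive and a large activation setting. Reducing an additive can leave plenty to coat the analyte, and a high setting helps only if that stage really puts energy into the ions. Both can look thorough while achieving little.

In your study, the TFA that stays bound would divide each glycoform among several masses. Rare forms would then fall below detection early, or be overlapped by a neighbour's satellites, and you would misjudge how long they last.

Take the second option. With TFA on this instrument, expect around 30% adducts even at 100 V in the source, and no fewer after halving the acid. All Ion Fragmentation at just 10 eV cuts them to around 3%, probably through better energy transfer in the cell. Pair it with difluoroacetic acid and they become mostly undetectable, provided that you replace the TFA completely, because a blend still forms them.

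These sizes rest on a single glycoprotein. Before thawing the series, inject spare material in triplicate with the cell on and off, and make sure that activation adds no sialic acid loss. Then run every time point in 0.05% difluoroacetic acid at 10 eV.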